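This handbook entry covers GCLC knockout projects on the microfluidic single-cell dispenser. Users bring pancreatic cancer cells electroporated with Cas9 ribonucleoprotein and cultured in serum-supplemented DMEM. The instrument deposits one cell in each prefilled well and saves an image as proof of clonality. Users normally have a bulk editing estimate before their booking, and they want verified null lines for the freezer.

1. **Prefill wells with medium containing 3 mM reduced glutathione and 100 µM β-mercaptoethanol.** Use 0.92 mg of glutathione per mL, freshly dissolved in water, and 55 mM β-mercaptoethanol at 1:550. However gently dispensed, isolated knockouts need this support.
2. **Do not substitute vitamin E or glutathione ethyl ester.** Death is mostly apoptotic, so blocking ferroptosis misses it, and the ester may leave the cells depleted.
3. **Include both supplements in every feed and passage.** Glutathione alone permits short-term growth but almost no colony formation.
4. **Save slow, small colonies.** Knockouts trail parental cells even in this medium.
5. **Verify clones by sequencing and immunoblotting.** Low intracellular glutathione is expected despite successful rescue.
6. **Test each new line, because outcomes elsewhere are mixed.** Withdraw supplements for 96 hours and track viability and BODIPY C11 oxidation. Compare no addition, the combination, 20 µM Q-VD-OPh and 10 µM vitamin E, with a ferroptosis-positive control. Expect partial rescue by Q-VD-OPh. Add ferroptosis protection if peroxides accumulate and vitamin E saves the cells.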